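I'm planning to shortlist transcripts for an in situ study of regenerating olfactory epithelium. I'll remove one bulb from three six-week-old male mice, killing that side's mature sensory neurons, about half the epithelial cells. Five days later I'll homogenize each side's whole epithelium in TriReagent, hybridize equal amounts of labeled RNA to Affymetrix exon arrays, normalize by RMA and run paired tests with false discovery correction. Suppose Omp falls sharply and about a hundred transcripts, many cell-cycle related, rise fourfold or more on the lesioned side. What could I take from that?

Equal amounts of RNA are hybridized, so each signal measures a transcript's share of the tissue's RNA. Removing mature neurons therefore raises the share of everything that remains, even without any change in the surviving cells.

The size of that effect can be estimated. If the lost neurons are half the cells and hold roughly half the RNA, an unchanged transcript in the survivors rises at most about twofold. A fourfold rise from this cause alone would require the neurons to have held three quarters of the RNA and to have disappeared completely. That is unlikely for these small cells, particularly when the dissection also includes supporting cells, glands and some underlying tissue. RMA's quantile normalization and the tendency of arrays to compress ratios are unlikely to enlarge the effect. Passive enrichment would also lift surviving-cell transcripts broadly, whereas this list is a small set concentrated in cell-cycle functions. It could account for many changes near twofold, but fourfold changes leave roughly another doubling or more to explain.

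A second consideration is which cells supply that excess. By five days, most mature neurons have died and basal progenitors are proliferating strongly, so both the timing and the functional pattern fit regeneration. Macrophages clearing debris may contribute some transcripts, and a rise may reflect more expressing cells, more RNA per cell, or both. Those alternatives do not undermine a shortlist, because in situ hybridization is well suited to separating them.

The fall in Omp would confirm an effective lesion, and the hundred or so transcripts would be a sound shortlist of lesion-responsive candidates, with the cell-cycle group most likely reporting expanded basal progenitor proliferation. The in situ study can proceed, comparing both sides in the same sections and using progenitor and macrophage markers where needed. The array ratios should be described as changes in relative tissue abundance.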